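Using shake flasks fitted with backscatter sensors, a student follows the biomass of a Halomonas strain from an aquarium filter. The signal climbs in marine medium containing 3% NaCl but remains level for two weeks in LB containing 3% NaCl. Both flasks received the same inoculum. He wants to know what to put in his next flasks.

**Does the level trace show that LB lacks a nutrient?**

No. Salt requirements depend on the base medium, and Halomonas often needs more in LB.

**What should he try next?**

He should use unsupplemented LB with 80 g total NaCl per litre, which fixes most such failures, keeping 20 g per litre as his second option. Magnesium comes later.

**What would settle the matter?**

Growth that persists on subculture in the same broth shows that marine supplements are unnecessary. Support comes largely from microplates, so he should confirm it in flasks.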